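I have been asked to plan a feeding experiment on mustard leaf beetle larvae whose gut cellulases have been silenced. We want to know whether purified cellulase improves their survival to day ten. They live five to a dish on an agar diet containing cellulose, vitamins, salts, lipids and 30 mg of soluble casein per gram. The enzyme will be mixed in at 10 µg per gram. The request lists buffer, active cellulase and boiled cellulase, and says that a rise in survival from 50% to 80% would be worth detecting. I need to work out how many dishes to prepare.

My first question is whether I can expect boiled cellulase to behave like buffer. That expectation can fail when an animal's protein is locked inside plant cells that it cannot open. A trace of free protein may then keep some larvae alive, and I would need to allow for an intermediate boiled group and add an unrelated protein at equal mass.

These larvae eat soluble casein, with no wall around it. The enzyme adds one part in three thousand to protein they can already reach, so its food value is negligible. The three requested groups will do, and I will plan on similar survival in both controls.

For 80% power at a two-sided α of 0.05, the number per group is n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)², where p₁ and p₂ are the survival proportions. Entering 0.50 and 0.80 gives 36 larvae.

Larvae sharing a dish are not independent, so I multiply by 1 + (m−1)ρ, with m larvae per dish and a within-dish correlation of ρ. I will assume ρ = 0.1 until I have checked our rearing records. The factor is then 1.4, which brings me to just over 50 larvae. I round up to 11 dishes per group, or 33 altogether.

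Before starting, I will assay the boiled stock to make sure that it is inactive. I will add all treatments after the diet has cooled, using the same volume of buffer, and confirm that the active enzyme works both in the diet and in the guts of spare larvae that have eaten it.

Then I will assign dishes at random, record deaths daily and fit a Cox model that accounts for dish. Active against boiled cellulase gives the benefit of catalysis, with buffer as the baseline. I can go ahead and order the diet ingredients.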